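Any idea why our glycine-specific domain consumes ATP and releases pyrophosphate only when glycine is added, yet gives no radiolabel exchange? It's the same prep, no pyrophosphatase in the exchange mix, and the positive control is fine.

My best bet is that the domain makes glycyl-AMP but rarely runs the reaction backwards. Exchange requires labelled pyrophosphate to attack the bound adenylate, whereas release needs only forward turnover. If the adenylate escapes or hydrolyses quickly, or pyrophosphate rebinds poorly, a functional domain can give exactly your result.

First, compare the two mixes. Hydroxylamine carried into the exchange assay would intercept the adenylate, as can high thiol concentrations, so leave those out. Then titrate pyrophosphate from about 0.05 to 2 mM at constant specific activity, with 5 to 10 mM magnesium, watching for precipitate. Use the glycine and ATP concentrations that work for release. Exchange appearing at higher pyrophosphate points to weak binding, while brisk release without any acceptor points to a leaky adenylate.

Sample early too, from about one minute, because net turnover can exhaust the ATP you're trying to label. Your positive control also doesn't exclude pyrophosphatase carried in with this prep, particularly if your release assay detects phosphate. Spike the prep into the control reaction, and if the signal collapses, repurify by gel filtration.

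If exchange stays flat, confirm AMP formation by HPLC, or trap the adenylate overnight with 150 mM hydroxylamine and read the hydroxamate at 540 nm in acidic ferric chloride, against no-enzyme and no-glycine controls. Then show glycine loading onto the holo carrier protein by MS. Expect +57 Da, but excess substrate can occasionally give multiples instead, in which case cut glycine and ATP to about two equivalents per protein. Loading is better evidence of function anyway, and you can use the release assay for kinetics.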